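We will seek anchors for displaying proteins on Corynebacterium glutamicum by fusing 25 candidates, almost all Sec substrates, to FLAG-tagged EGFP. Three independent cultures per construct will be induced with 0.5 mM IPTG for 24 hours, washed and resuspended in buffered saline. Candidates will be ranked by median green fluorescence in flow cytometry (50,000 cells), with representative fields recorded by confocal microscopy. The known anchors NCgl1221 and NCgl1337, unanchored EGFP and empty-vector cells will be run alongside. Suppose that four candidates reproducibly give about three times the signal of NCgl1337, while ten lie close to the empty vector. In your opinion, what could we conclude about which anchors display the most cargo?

Whole-cell EGFP fluorescence works well for cytoplasmic expression, where the protein folds readily and its location hardly matters. Your screen needs it to fold after export and to count only when exposed, and neither is assured. Sec carries proteins unfolded, and EGFP often matures poorly afterwards, whereas fusion protein retained or cleaved in the cytoplasm can fluoresce brightly. An efficiently exported fusion could therefore look dim and a poorly exported one bright. This could easily account for a threefold difference.

Washing does not remove internal signal, and ordinary confocal microscopy cannot distinguish the inner membrane from the surface beyond the mycomembrane. Your controls do not resolve this either, particularly as NCgl1221 is a membrane channel with a different insertion route. Unanchored EGFP will probably be bright while displaying nothing.

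You could conclude that four constructs accumulate more fluorescent EGFP per cell, but not that they display the most cargo, and the ten dim ones may include good anchors. I would rerank all 25 by staining intact cells with anti-FLAG and a far-red label, excluding permeable cells and using cytoplasmic FLAG-EGFP as the negative control. Then confirm the leaders by protease accessibility and with your intended cargo.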